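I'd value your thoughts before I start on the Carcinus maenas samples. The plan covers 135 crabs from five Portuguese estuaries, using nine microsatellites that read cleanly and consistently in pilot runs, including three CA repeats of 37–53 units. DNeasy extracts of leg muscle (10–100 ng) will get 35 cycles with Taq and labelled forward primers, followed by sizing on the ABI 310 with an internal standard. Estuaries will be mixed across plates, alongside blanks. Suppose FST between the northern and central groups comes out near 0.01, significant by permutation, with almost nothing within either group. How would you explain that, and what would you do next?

I'd read that as weak but real regional structure, with larvae mixing freely among neighbouring estuaries and somewhat less between north and centre. An FST of 0.01 is plausible for a crab with large populations and weeks of planktonic dispersal.

Could scoring errors produce it? Those long CA repeats will stutter, and hidden neighbouring alleles or dropout of larger ones would turn some heterozygotes into apparent homozygotes. But to create your pattern, the errors would need to differ between regions while matching within them. Your loci read cleanly, the template is ample, and estuaries are mixed across plates. Any remaining miscalls should be shared, mainly causing a small heterozygote deficit at those loci everywhere.

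So the regional reading holds. I'd report per-locus FST and a confidence interval with the usual Hardy–Weinberg results, then run a hierarchical AMOVA. Next, sample intervening estuaries and repeat in another year. That will show whether the difference persists, and whether it is a gradient with distance or a step where currents limit larval exchange.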